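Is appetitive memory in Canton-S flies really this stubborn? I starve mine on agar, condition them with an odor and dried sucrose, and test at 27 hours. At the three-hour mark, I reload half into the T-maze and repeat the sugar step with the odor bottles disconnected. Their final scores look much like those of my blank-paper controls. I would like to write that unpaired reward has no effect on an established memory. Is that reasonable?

Move the sugar exposure into agar vials matching your starvation housing, and keep added odors out. Sucrose in maze tubes generally leaves this memory intact, whereas the same sugar in a housing vial can reduce or even abolish learned approach. Your result therefore doesn't establish resistance.

Use 25 ml vials containing 3 ml of 1% agar, lined with dried sucrose paper or, for controls, blank paper. Tip both groups in for five minutes at your usual three-hour mark, then return them to sugar-free vials. Your 27-hour test is fine. Aim for ten or more reciprocal pairs per condition, and make sure the controls remember.

If nothing changes, look for stray smells, as a novel odor paired with the sugar preserves the memory even in vials. If scores fall, check that five minutes of ordinary food doesn't do the same.

Why vials work is unresolved. They work even after vial training, so a change from the training context doesn't explain it. Support is limited to one lab, which makes it worth keeping a maze group alongside for comparison.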